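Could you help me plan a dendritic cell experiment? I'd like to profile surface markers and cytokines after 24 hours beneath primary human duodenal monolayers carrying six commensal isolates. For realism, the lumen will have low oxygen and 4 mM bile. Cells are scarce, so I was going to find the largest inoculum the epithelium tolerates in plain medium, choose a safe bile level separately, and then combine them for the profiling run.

Spend those cells on testing the combination directly. In low-oxygen duodenal co-cultures, commensals alone break the barrier and raise TNF-α and IL-10, and 4 mM bile alone kills most cells. Together they leave a living, tight epithelium, with both cytokines below the bacteria-only level. Your separate screens could push you to cut both ingredients and profile a lumen you never meant to model.

Your donor and isolates won't necessarily follow suit, so begin with one plate at your intended oxygen level. Run triplicates of plain medium, 4 mM bile, bacteria, and both added together. Try 10^4 of each isolate per 24-well insert. After 24 hours, measure Lucifer Yellow passage and do a live/dead stain, because appearance can hide cell death.

Keep the single-ingredient wells as controls, but if they fail, interpret their immune readouts as coming from damaged cultures.

If the combined wells underperform plain medium, try 0, 2, 4 and 8 mM with the isolates present and pick the passing dose nearest 4 mM. If viability and permeability match, profile your dendritic cells at 4 mM with that inoculum.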